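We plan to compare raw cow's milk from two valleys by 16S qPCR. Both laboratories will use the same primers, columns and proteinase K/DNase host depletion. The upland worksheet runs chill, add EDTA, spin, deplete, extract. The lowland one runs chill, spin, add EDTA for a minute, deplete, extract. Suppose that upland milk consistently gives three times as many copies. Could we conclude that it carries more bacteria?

Your worksheets list the same operations, but one disperses the sample's bulk before concentrating it and the other does so afterward. Steps that change a material's physical state cannot be assumed to be interchangeable, because the next reagent meets something different. When each order belongs to one group, its effect becomes part of the group difference.

The lowland laboratory will pack casein into a clot with the cells, while the upland laboratory will keep it dispersed. Lingering casein probably interferes with proteinase K. Whatever the mechanism, brief pellet treatment gives Ct values about 1.6–2 cycles higher, or three- to fourfold less signal. That estimate rests on limited evidence, but it means identical milk could produce your entire result. You could end up blaming upland hygiene for a difference made at the bench.

To make the comparison interpretable, have both laboratories add EDTA before the first spin. Specify 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, followed by 20 minutes at 13,000 × g and 4 °C. Don't substitute a correction factor, since the penalty may vary between milks. Send both laboratories replicate aliquots of one milk, and begin the survey once they obtain unclotted pellets and matching Ct values.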